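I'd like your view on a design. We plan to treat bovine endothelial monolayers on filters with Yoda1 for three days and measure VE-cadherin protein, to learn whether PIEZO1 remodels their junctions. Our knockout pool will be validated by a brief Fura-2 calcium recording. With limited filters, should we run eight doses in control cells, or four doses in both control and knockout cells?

Your validation captures the drug's first minutes, whereas your endpoint accumulates over days. Prolonged exposure gives any compound opportunities to act elsewhere, and those actions can rise with dose too. Even a beautiful eight-point VE-cadherin curve could therefore exaggerate what PIEZO1 does to junctions.

Reports on Yoda1 conflict. Its delayed effects are often lost with the channel, but some can partly remain even when calcium no longer responds. I can't tell which your endothelium will show, so use four doses in both genotypes.

Include three-day vehicle controls for each, repeat independently at least three times, and confirm calcium loss up to the top dose at each passage. Compare log fold changes in VE-cadherin between genotypes, and claim for PIEZO1 only what knockout removes. Because a pool may contain working channels, any remainder needs testing in validated null clones before you describe it as off-target.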